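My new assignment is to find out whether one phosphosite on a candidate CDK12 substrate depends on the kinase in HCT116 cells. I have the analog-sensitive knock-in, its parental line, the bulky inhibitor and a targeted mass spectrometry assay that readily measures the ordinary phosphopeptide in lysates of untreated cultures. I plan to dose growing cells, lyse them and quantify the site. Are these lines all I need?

CDK12, a knock-in and mass spectrometry together remind me of the trouble with substrate discovery. When nuclei from this line are given an ATP analog, they label so poorly that the known substrate is missed, and the answer there is to express more analog-sensitive kinase.

But I will be measuring ordinary phosphate, put on in living cells with their own ATP, at a site the assay can already see. Nothing depends on transfer from an analog. My question also concerns the normal amount of CDK12, and adding more could change how the site responds. The existing lines are the right ones, and the work goes as follows.

First, I'll grow independent replicate cultures of knock-in and parental cells and give each either bulky inhibitor or vehicle. The parental pair will show whether the compound affects the site without the engineered kinase. I'll include an early harvest to limit secondary effects of altered transcription.

Second, I'll treat another set with THZ531. CDK13 can stand in for CDK12 and hide a real substrate, and this compound inhibits both.

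Third, I'll lyse with phosphatase inhibitors and measure the phosphopeptide along with unmodified peptides from the same protein. That keeps me from mistaking loss of protein for loss of phosphorylation.

Fourth, I'll read the treatments together. A drop with the bulky inhibitor in the knock-in, but not in the parent, means the site depends on CDK12. A drop only with THZ531 fits either redundancy or a CDK13 site. If neither treatment lowers it, I'll report no detectable dependence under these conditions and leave its status as a substrate open.

Finally, if we want to call the site direct, I'll test it with purified CDK12 and cyclin K, since dependence can run through another enzyme.

I don't need a new construct. I'll seed the two lines and run the inhibitor experiment.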